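A protein chemist expects that a cold spin leaves everything useful in the supernatant. Yet particles of the immune protein BAFF, mixed with excess of the receptor drug atacicept, precipitate on ice for unknown reasons. Discarding the pellet loses nearly all the complex. What looks like debris can hold the product, depending on conditions.

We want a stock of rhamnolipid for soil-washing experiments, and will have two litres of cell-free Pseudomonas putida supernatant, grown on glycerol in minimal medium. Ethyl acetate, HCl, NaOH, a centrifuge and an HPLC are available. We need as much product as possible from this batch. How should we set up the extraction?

Here too we will keep a clear liquid, and any target that joins insoluble matter will leave with the waste.

- The supernatant matches the ethyl acetate layer.
- The pellet matches the interphase between solvent and water, probably protein with trapped rhamnolipid.
- Temperature matches pH, which controls how much forms.

A poor choice of pH would shrink our stock even with the water almost fully depleted. Warming redissolves the BAFF pellet, but no rescue is established for this layer, so prevent it.

In glucose minimal medium the interphase is slight near pH 3 and larger at both 1 and 6, so first confirm on small portions that our glycerol culture behaves alike. Adjust to 3.0, correcting any overshoot with NaOH. Shake with 400 ml of ethyl acetate for 30 minutes, then centrifuge. Keep the interphase until HPLC concentrations, multiplied by measured volumes, show how much of the starting rhamnolipid is actually in the solvent.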